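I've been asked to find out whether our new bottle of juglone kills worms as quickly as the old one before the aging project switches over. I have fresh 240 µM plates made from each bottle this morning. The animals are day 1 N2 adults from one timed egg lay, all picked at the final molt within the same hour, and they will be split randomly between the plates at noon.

Does using day 1 matter here? It would if I were measuring decline with age, because juglone resistance can rise until about day 3, leaving day 1 below even old worms. Labs differ on that early trend, so an age comparison would need its own pilot across several ages and stressors.

But both of my groups are the same age, and only the bottle differs. Extra ages would add nothing to this question. I'll score hourly with coded labels, repeat with two more independent cohorts and compare the survival curves as usual.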